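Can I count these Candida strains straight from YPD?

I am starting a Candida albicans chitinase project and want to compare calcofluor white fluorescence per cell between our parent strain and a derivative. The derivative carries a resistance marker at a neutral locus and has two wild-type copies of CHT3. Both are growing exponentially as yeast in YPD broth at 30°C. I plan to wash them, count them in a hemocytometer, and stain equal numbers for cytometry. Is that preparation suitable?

Yes, go ahead with the broth cultures you have.

The strain that would need different handling in a chitinase project is a homozygous cht3 deletion. Without Cht3, daughters stay attached to their mothers in YPD broth, so several cells register as one event, lowering counts and raising fluorescence per event. You would grow that mutant and its parent on Winge agar at 30°C for 24 hours, restreak for 14 hours, and harvest directly into PBS.

Your derivative, however, retains both copies of CHT3, and a marker at a neutral locus gives no reason to expect a separation defect. Moving to plates would gain you nothing, and it could alter the wall you want to measure.

Harvest both cultures at the same growth phase, wash them, and resuspend them in PBS. In the hemocytometer you should see the usual single cells and budding pairs. Stain equal numbers under identical conditions, apply your ordinary singlet gates, and compare fluorescence. State in your results that the cells came from exponential growth in YPD.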